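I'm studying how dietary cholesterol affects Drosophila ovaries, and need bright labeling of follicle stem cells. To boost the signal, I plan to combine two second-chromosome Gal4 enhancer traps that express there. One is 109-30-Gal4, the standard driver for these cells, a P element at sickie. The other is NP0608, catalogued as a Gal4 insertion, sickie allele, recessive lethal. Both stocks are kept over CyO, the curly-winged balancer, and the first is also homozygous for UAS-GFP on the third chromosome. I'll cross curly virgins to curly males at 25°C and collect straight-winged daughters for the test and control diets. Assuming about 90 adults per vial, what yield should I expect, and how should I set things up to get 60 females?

On paper, this is easy. A quarter of the zygotes inherit two copies of CyO and die, leaving a third of the adults straight-winged. Half are female, so 90 adults would give 15 useful daughters, and four vials would average 60.

But that assumes the daughters I want are alive. Each enhancer trap is also a large piece of DNA inserted into a gene, and both sit in sickie. A straight-winged fly has one insertion on each homolog and no untouched copy. NP0608 is listed as recessive lethal, and 109-30 is also kept over CyO, which suggests that its homozygotes do badly too.

Could they complement anyway? The lethality might come from unrelated mutations elsewhere on each chromosome, or the insertions might disrupt different transcripts. Both are possible, but nothing stated supports either. The routine use of 109-30 doesn't reassure me, because a driver normally works opposite a normal chromosome. Two balanced insertions in the same gene, active in the same cells, make failure to complement my better bet, though hardly a certainty.

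Would extra Gal4 or misread wings matter more? Two driver copies are commonly tolerated, and Curly scores well at 25°C, so I set those aside. I expect few or no straight-winged daughters, with nearly all 90 adults curly. More vials would not cure that.

What I actually need is brightness, and the proposed daughters would carry only one UAS-GFP. I can double the reporter instead by crossing the 109-30 stock to flies homozygous for that reporter with normal second chromosomes. Straight-winged daughters then have one driver, two reporters and an intact sickie copy, which also avoids testing cholesterol in a potentially sick mutant. They make up a quarter of the adults, or about 22 per vial.

I'll replace the double-driver cross with four vials of this one, expect about 90 suitable females, and split each vial's daughters between the diets to fill my 60.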